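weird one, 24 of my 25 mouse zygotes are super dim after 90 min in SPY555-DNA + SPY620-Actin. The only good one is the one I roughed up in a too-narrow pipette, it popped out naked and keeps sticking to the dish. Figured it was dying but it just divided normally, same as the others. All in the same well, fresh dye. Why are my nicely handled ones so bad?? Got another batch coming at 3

My best bet is that the zona is limiting your labeling. Your naked, sticky embryo has lost its zona, and mouse zygotes can stain much more strongly without it, even though it is porous and these dyes are small. Normal division argues against it being bright because it's dying. Transient membrane damage or dye efflux could also contribute.

The size of the gain is uncertain, so at 3, split the batch:

- Strip a few in warm acid Tyrode's, just until the zona disappears (usually under a minute), wash well and stain as before. If they're bright and still cleave, make stripping routine.
- Stain a few intact with 10 µM verapamil. Brightening points to efflux.
- Leave the rest intact as your comparison, checking at 90 minutes and 3 hours.

Compare at one exposure set on the stripped ones, since your current settings may saturate them.

Keep stripped embryos apart in BSA-containing medium, using coated pipettes to limit sticking. If you need the zona, stain longer or try double the dye, checking that they still cleave.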